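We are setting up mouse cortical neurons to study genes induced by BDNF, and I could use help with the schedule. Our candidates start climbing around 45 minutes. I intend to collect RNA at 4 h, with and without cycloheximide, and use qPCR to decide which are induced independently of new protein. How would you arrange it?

Collect at 45 minutes too. In endothelin-treated rat cardiomyocytes, cycloheximide inhibits some transcripts early but leaves no clear difference later. That is not established for your neurons, but treat apparent resistance at 4 h alone as inconclusive. At both times, run qPCR on untreated, BDNF-only, cycloheximide-only and combined cultures, with three independent replicates. Accept candidates that the drug alone induces over twice as strongly as BDNF. Among the rest, call immediate early those inhibited by under 20% at both times, and withhold the label from any that only catch up later.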